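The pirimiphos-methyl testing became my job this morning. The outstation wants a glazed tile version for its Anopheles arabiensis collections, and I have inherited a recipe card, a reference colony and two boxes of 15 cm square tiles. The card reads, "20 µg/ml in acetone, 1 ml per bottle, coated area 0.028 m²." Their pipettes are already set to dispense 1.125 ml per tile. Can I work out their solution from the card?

What could make the same deposit act differently on a tile? The case I know of involves insecticides that depend on MERO. Had this been a neonicotinoid with that adjuvant, I might have needed tens or even a couple of hundred times more, and I would be booking cages for a full recalibration. But the card lists just pirimiphos-methyl and acetone. That mixture carries over approximately by area, so ordinary arithmetic is enough.

Twenty micrograms over 0.028 m² comes to 0.714 mg/m². With 1.125 ml spread across 0.0225 m², the surface dose is 50 times the concentration in mg/ml. I therefore want 0.714 ÷ 50, or 0.0143 mg/ml. Five parts of the existing solution plus two parts acetone will give me that.

I will send this recipe with fixed drying, exposure and scoring times. Each run should include solvent controls, reference females and the usual bottles, with reference survivors prompting a check of the procedure. I will label the tile dose provisional and leave official resistance classification to the standard test.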